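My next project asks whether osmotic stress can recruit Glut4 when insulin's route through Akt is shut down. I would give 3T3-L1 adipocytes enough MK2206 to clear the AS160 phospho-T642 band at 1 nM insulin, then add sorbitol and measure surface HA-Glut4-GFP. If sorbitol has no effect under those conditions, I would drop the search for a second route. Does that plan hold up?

Change how you set the dose. In these adipocytes, insulin-driven translocation can be gone while phospho-T642 lingers. Clearing the band could mean overdosing, and any off-target suppression of the sorbitol response might end your project needlessly.

Reports vary among labs, so first titrate both readouts without sorbitol. Pick the least MK2206 that holds insulin-stimulated surface Glut4 at basal. Verify that drug-resistant Akt2-W80A rescues translocation at that dose and has no effect without drug, without assuming resistance beyond 1 µM. Then test sorbitol at that concentration, even if the band survives.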